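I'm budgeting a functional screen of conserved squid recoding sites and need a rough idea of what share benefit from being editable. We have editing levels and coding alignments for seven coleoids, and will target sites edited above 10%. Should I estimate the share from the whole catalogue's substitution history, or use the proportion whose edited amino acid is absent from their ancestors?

The second estimate treats novelty as a stand-in for usefulness. A stand-in miscounts when useful and useless cases can occur on both sides of it.

Your count would omit restorative sites where both proteins are valuable, yet include novel ones where plain G would now be best. The budget could err in either direction. An ancestral amino acid was evidently tolerated once, but that doesn't make its restoration merely compensatory.

Use the substitution history. Along each path, define ancestral sites without consulting the tested descendant. Let N and S be strong recoding and synonymous counts, and Nw and Sw their counterparts below 5% editing. Provided that weak sites prefer A and stronger unwanted editing is eliminated at least as readily, NA = S × Nw/Sw caps the A-preferring class. Without any benefit of editability, the others prefer G, giving at least NA × RN + (N − NA) × RS substitutions, with RN and RS the background nonsynonymous and synonymous A-to-G rates.

Simulate that expectation. If you observe significantly fewer, remove a never-substituting share of N until the simulated median matches. That share is your estimate, although it won't identify individual targets.

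Whether these sites become G more slowly or faster than synonymous edited sites is an unresolved disagreement between labs. Recalculate with other species sets, then other rules for ancestral editing, and budget across the resulting range.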